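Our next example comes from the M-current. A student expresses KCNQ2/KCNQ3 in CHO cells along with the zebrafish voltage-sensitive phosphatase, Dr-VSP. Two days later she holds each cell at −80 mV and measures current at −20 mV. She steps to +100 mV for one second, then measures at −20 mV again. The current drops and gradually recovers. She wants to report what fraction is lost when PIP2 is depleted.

Can she use each cell as its own control? Think about when that goes wrong. A rapamycin-recruited enzyme such as Pseudojanin is active from the time the cell makes it. With its anchor, it can take away almost all of a sensitive current before you add any drug. Labs have had mixed results on that point, so with such an enzyme you would check your own starting current densities against phosphatase-dead controls.

Now look at which enzyme she used. Dr-VSP needs strong depolarisation. It is essentially off at the resting potential of these cells, at her holding potential and at her test voltage. It has not spent two days eating into her baseline, and her first measurement really does precede depletion.

So she goes ahead in the ordinary way. For each cell, she takes the current at −20 mV just after the big step, divides by the current just before it, and subtracts the result from one. She then reports the mean fractional loss, its spread and the number of cells.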